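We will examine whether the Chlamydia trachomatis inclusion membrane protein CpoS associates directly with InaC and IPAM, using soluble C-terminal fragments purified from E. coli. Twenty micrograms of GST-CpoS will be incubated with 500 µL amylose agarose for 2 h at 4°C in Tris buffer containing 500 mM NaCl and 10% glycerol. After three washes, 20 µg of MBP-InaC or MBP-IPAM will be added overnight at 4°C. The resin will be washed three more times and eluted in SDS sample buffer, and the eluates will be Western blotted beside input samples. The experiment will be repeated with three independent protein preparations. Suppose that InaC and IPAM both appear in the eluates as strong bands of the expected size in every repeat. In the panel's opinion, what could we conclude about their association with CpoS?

Let's draw the bead and follow each protein. The resin is amylose, which captures maltose-binding protein. Our bait carries GST, which binds glutathione and has no specific affinity for amylose. So when we load GST-CpoS and wash three times in 500 mM NaCl, we should lose essentially all of it.

Next we add MBP-InaC or MBP-IPAM. Could the MBP tag hold them on the resin without CpoS? It will, because that is exactly what amylose resin is made for. Capacity is typically milligrams per millilitre, so 500 µL greatly exceeds what we need for 20 µg. The interaction tolerates this salt, and there is no maltose to compete. SDS then releases the fusions, giving strong bands of the expected size. This alone accounts for the whole result, and three independent preparations would simply reproduce it.

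We might also wonder whether MBP sticks to GST-CpoS itself. That is usually weak, especially at this salt concentration, and here there should be hardly any bait left to stick to. It becomes worth controlling once the capture is corrected.

We can therefore conclude nothing about association with CpoS, either for or against. The bands show only that the MBP fusions bind amylose. We would expect equally strong bands with CpoS omitted, and little or no signal on an anti-GST blot of the eluates.

To test the question, we should immobilise GST-CpoS on glutathione agarose, add the MBP fusions, and blot for both tags, including GST alone with each prey and MBP alone with GST-CpoS. Alternatively, we can keep amylose, load MBP-InaC or MBP-IPAM first, and ask whether GST-CpoS is retained, with the corresponding tag-only controls. Retention clearly above those controls would support direct binding between these C-terminal fragments in vitro.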